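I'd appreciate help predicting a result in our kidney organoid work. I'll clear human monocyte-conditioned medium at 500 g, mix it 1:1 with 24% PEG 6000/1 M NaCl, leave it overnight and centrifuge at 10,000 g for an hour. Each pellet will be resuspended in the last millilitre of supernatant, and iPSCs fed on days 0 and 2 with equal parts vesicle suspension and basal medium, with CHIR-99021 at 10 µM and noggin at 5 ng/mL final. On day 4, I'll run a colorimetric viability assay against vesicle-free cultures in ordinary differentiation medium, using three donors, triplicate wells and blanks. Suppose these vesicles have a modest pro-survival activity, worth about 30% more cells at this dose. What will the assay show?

Expect viability far below the controls, probably near the blanks, for all three donors.

The carry-over here is much more than a trace. Your last millilitre of supernatant still contains 12% PEG and 0.5 M added NaCl, so the cells receive 6% PEG and 0.25 M added salt. That raises osmolality to roughly 750 mOsm/kg or more, against a normal 300. Four days of this should kill most iPSCs, overwhelming a 30% benefit, and your controls escape it entirely.

Drain the pellets completely, resuspend in isotonic buffer, and remove residual PEG by washing or size exclusion. Then compare against unconditioned medium taken through the same preparation.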